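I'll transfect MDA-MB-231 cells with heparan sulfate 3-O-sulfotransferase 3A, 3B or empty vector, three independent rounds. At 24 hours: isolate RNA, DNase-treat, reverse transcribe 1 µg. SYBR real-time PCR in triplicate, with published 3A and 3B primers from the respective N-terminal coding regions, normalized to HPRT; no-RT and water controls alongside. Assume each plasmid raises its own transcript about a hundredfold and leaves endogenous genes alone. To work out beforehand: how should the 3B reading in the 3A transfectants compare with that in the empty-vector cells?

Since you're assuming that endogenous 3B doesn't change, the question is whether a large excess of 3A can register in the 3B assay. That deserves a thought, because the two genes are nearly identical across their sulfotransferase domains. If their baseline levels were similar, a hundredfold rise in 3A detected at just 1% of the proper efficiency would roughly double the apparent 3B, and a shared product could give a convincing melt curve.

Your primers, however, come from the N-terminal coding regions, which encode the cytoplasmic tail, membrane anchor and stem, where these paralogues diverge. Both 3B primers would have to prime on 3A despite multiple mismatches, which should put cross-amplification far below that level. Aligning them against your 3A insert is a quick confirmation, but I wouldn't expect trouble.

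Residual plasmid is the other consideration, since DNase may not remove all of it and a cDNA insert amplifies just like the transcript. That could inflate the 3A reading in the 3A transfectants, but the 3A plasmid lacks the 3B primer target. Affecting your comparison would take actual contamination with 3B plasmid or product, which your no-RT and water controls should reveal. The extra 3A message is also far too small a share of 1 µg of RNA to compete appreciably with 3B or HPRT during reverse transcription.

You should therefore expect the HPRT-normalized 3B reading in the 3A transfectants to be essentially the same as in the empty-vector cells. That means a ΔΔCt near zero and a fold change near 1, with ordinary scatter of roughly half a cycle. The hundredfold rise, about 6.6 cycles, should appear in the 3B assay only in the cells given the 3B plasmid.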